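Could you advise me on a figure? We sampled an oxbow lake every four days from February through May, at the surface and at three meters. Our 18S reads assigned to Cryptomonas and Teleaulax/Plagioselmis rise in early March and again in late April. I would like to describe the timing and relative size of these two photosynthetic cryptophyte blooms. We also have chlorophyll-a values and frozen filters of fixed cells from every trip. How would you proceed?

Keeping those genera and dropping CRY1 and Goniomonas is customary, but it can retain abundant cells without chloroplasts that apparently classify alongside photosynthetic relatives. Either of your peaks could be largely heterotrophic. I would build the figure from the fixed cells.

1. Run CARD-FISH, a signal-amplified fluorescent hybridization, with CryptoB for cryptophytes and separately with a CRY1 probe. Verify specificity and that known phototrophs stay fluorescent.
2. Counterstain with DAPI and record whether each positive cell has chloroplast autofluorescence. Do this throughout the series, since it supplies your main result.
3. Multiply the plastid-bearing positives' share of all stained eukaryotes by total eukaryotes per milliliter. This is your photosynthetic curve at each depth.
4. Calculate colorless cells likewise, subtracting CRY1 to estimate what excluding that lineage misses.
5. Display reads and chlorophyll separately, and call a peak a photosynthetic bloom only if pigmented cells rise.

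Nobody yet knows how widespread these hidden cells are, and their identity is inferred. If your counts show they are rare all season, filtered reads may suffice.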